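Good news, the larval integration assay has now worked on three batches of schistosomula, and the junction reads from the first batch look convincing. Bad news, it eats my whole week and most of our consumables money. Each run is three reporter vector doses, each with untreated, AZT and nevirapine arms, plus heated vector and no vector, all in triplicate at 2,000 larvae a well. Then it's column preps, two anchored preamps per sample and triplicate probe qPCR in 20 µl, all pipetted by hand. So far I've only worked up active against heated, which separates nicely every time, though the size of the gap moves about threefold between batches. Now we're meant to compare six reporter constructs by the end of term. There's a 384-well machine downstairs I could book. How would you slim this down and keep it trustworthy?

I'd drop both drug arms, use one dose, move to 384 wells, and keep three independent batches. With threefold batch variation, all six constructs need to run side by side each time.

In intact schistosomula, AZT and nevirapine can leave the provirus signal undiminished despite real integration, possibly because too little drug reaches its target. Rely on heated vector and junction reads, which don't depend on drug delivery.

First, analyse the dose and drug arms you already have, and choose a dose below saturation. Expect treated and untreated signals to be roughly equal, though modest inhibition is possible (nevirapine won't inhibit an MLV vector anyway). Equal signals needn't delay the screen.

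- Match DNase treated constructs by titre and give each two active wells and one heated well (65°C for two hours). Shared duplicate no vector controls bring you to 20 wells.
- Keep 2,000 larvae and both preamps, since sampling rare junctions is probably noisier than the qPCR.
- Run duplicate 10 µl qPCRs with a multichannel, cutting master mix per sample by two thirds. Check the format on leftover preamps first.
- Freeze washed pellets and extract each batch together.
- Normalise to a single copy schistosome gene, then to one reference construct within each batch. Analyse log ratios with batch as the replicate.

If money is still short, screen by ordinary vector qPCR and reserve anchored assays for the best two or three, accepting that the screen also counts unintegrated DNA. Save junction sequencing for the winner, and treat small, inconsistent differences as ties.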